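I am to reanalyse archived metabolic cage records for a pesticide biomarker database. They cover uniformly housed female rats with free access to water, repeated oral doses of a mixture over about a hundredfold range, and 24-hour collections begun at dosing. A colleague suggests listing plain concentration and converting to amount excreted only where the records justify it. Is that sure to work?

As a default for this design, yes. Conversion adds only a few hundredths of R² for most polar metabolites, so I give up little. Parent compounds and some metabolites reportedly do better unconverted. It will not make every analyte a good marker, though, so I will also list rank correlation and adjacent-group separation.

Nor can I conclude that dilution is negligible. Perhaps uniform housing leaves little to correct, or perhaps R² hides the benefit. Neither explanation has been demonstrated.

I can identify exceptions without settling that. I will plot volume against dose and list both measures if it moves, working per kilogram for volume and amount if weights differ. Otherwise I will regress log concentration on log volume, each minus its dose-group mean. Does a slope clearly under −0.5 mean that amount has less log-scale scatter? Yes, although R² may not rise. Those analytes get tried as amounts first, and any whose interval spans −0.5 get an amount sensitivity analysis.

The database's default field will be ng/mL, with volumes stored alongside.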